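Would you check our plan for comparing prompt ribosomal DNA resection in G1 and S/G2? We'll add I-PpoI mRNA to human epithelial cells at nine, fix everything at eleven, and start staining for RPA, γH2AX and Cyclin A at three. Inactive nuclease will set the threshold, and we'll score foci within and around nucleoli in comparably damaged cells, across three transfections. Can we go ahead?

You are resting the comparison on one sample time, so I checked whether the difference could have disappeared by then. That happens when serotonin is assayed months after a local lesion in rat cortex, where recovery can make successful surgery appear to have failed.

In your system, the equivalent danger is G1 cells catching up. They start accumulating RPA about four hours after transfection, possibly because the nuclease keeps recutting, and by six the stages can look alike.

But that requires cells to stay alive for those extra hours. Yours are fixed two hours after transfection, and nothing resects while awaiting afternoon staining. At two hours, resection is still largely confined to S/G2, which makes it the right choice for a single fixation. Run the plan as written.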